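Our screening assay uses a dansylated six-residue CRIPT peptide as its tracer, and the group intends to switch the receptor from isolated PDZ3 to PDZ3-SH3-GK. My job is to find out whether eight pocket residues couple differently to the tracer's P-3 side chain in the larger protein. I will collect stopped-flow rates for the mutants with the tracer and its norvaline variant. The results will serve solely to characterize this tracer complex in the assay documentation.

Do I need any other peptide? Length matters when a comparison like this is used to claim that neighboring domains rewire PDZ3 in general. The two constructs give largely opposite couplings with short dansylated CRIPT, and weaker, more similar maps with a natively extended version. Whether the extra residues or the dye's placement accounts for that isn't settled.

But my question is about the tracer complex itself. Its six residues and its dye are part of the thing I am characterizing, and using the same peptide with both constructs already controls the comparison. A longer one would double the work to describe a complex we aren't asking about. The ordinary design is right.

1. I'll prepare wild type and the eight mutants in each construct, keeping buffer and temperature the same throughout.
2. I'll measure association and dissociation for every protein with the tracer and its norvaline variant, and calculate Kd as koff divided by kon.
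3. Wherever binding has two phases, I'll draw both constants from the same conformation. For PDZ3-SH3-GK, I can pair the fast phases.
4. For each protein, I'll calculate the cost of the peptide substitution as RT ln(Kd for the variant/Kd for the tracer). A mutant's cost minus the wild-type cost gives that site's coupling.
5. I'll subtract each isolated-domain coupling from its multidomain counterpart, carry the errors through, and repeat several cycles in full. If individual couplings are uncertain by around 0.1 kcal/mol, I won't make anything of gaps below roughly 0.3 kcal/mol.
6. I'll record convincing gaps as effects of SH3-GK on couplings in this tracer complex, naming the peptide and its label.

That gives the documentation exactly what it needs. I'm going ahead with the six-residue tracer and its variant.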